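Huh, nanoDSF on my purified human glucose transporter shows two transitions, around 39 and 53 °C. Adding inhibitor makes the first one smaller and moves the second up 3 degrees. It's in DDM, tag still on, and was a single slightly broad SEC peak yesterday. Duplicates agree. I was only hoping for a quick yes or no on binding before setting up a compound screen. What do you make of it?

Probably yes, it binds. A reproducible 3 °C shift is respectable for a transporter, provided your control contained the same amount of DMSO. I'd spend one more run on it before screening, because the first transition could complicate your scoring.

There are three explanations worth considering, likeliest first:

1. You have two populations, with a fragile, perhaps delipidated fraction melting at 39 °C. That fits the broad SEC peak, and the inhibitor may draw some of it into the more stable form. Melt the front, centre and back SEC fractions separately. If the proportions differ, keep the best fraction, and try adding CHS at a tenth of the DDM concentration or switching to LMNG/CHS.
2. One protein unfolds in two steps, or one transition reflects aggregation. Constant proportions across the peak would fit stepwise unfolding, which needs no fix. Check scattering, if recorded, and lower the protein concentration if it rises with either transition.
3. The tag contributes a transition. This only matters for a folded partner such as MBP, in which case cleave it or run the partner alone. A short His or Strep tag can stay.

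For the deciding run, use about 0.2 to 0.5 mg/mL freshly spun protein at 1 °C per minute, with eight inhibitor concentrations from roughly 0.1 to 100 µM and DMSO fixed at 1%. Include inhibitor without protein, and inspect the 330 and 350 nm traces separately, since compound fluorescence or absorbance can distort the ratio and shrink a transition. If this is a GLUT, D-glucose versus L-glucose at 100 to 200 mM is a cheap specificity check.

If the shift grows with dose, go ahead. Score the upper transition, track the lower one separately, and put your inhibitor in every run. Retest hits above about 1 °C or three control standard deviations, whichever is larger. If there is no dose response, check the inhibitor by MST or transport assay before relying on nanoDSF.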